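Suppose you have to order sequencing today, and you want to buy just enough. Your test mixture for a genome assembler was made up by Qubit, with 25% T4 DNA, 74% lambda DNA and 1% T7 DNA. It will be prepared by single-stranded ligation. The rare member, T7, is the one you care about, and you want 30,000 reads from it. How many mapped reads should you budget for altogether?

Correct the T4 mass before you calculate any depth. Its cytosines carry hydroxymethyl groups and glucose, and Qubit seems to see only a third of what is there. So your 25 parts are really about 75, and the whole mixture comes to 150 parts.

You may be hoping that such awkward DNA drops out anyway. With multiple displacement amplification, it largely would. Single-stranded ligation, however, brings it through quite well, at something like two to three and a half times its nominal share. Here we predict half of all reads, and everything else gets squeezed.

Now look at T7. It holds one part in 150, so you need 30,000 × 150, or 4.5 million mapped reads. The obvious order of three million would leave you about a third short.

That threefold figure has little replication behind it, and some library penalty may soften the effect. To get your own multiplier, measure well-purified stocks by absorbance and Qubit, then divide T4's ratio of the two concentrations by the ratio for your unmodified DNA.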